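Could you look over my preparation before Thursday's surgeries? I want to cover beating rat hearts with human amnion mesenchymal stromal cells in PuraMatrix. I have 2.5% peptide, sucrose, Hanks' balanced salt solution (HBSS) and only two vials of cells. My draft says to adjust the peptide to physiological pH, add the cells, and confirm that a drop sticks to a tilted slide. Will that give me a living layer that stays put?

Delete the pH adjustment. NaOH aggregates this peptide and increases cell death. Breaking up the aggregates by sonication recovers viability, but that material can pass your slide test and still leave the heart within an hour.

At the operating table, mix equal volumes of cells in HBSS and unneutralized 1.6–2.0% peptide in 10% sucrose, giving 0.8–1.0%, then drip it on. Your cells should tolerate the resulting pH of 4–5 for an hour. Supporting data are modest, so check dead-cell staining against saline and confirm retention an hour after closing the chest.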